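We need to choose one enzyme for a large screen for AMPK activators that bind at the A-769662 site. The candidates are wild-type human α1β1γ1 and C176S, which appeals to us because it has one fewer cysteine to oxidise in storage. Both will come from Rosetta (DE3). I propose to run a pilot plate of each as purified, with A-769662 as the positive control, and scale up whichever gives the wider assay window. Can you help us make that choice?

The words "as purified" matter here, because your candidates will differ at β1-Ser108 as well as at residue 176. Bacterial C176S has no detectable phosphate on that serine. Wild-type has about 60%, although the two levels come from separate preparations and measurements and culture or detection could contribute.

Since pSer108 stabilises the site you are targeting, expect your positive control to work poorly on the mutant. You could reject a functional enzyme for its narrow window, or screen with it and miss compounds that need the phosphate.

1. Purify the candidates together and blot for pSer108, pThr172 and total β, using CaMKK2-treated wild-type as the positive control.
2. Verify the untreated mutant with A-769662 plus AMP, which activate it synergistically.
3. Decide which phosphorylation state your hits should act on. For a general screen at this pocket, use activated enzyme, and first try treating both candidates with CaMKK2 and MgATP until pThr172 and pSer108 plateau. A-769662 works alone on C176S after this treatment.
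4. Check occupancy by mass spectrometry where possible, because the substitution could influence antibody binding. Remove CaMKK2 so that it cannot interfere with the screen.
5. Run the pilot plates on matched enzymes, and compare their windows and variability.
6. For a follow-up assay seeking hits that work without pSer108, try dephosphorylating both candidates and confirm the loss by blot. Use A-769662 plus AMP as the control there.

Untreated C176S can spare you the phosphatase step in that follow-up, but it is not shown to outperform dephosphorylated wild-type. Any assay needing a native activation loop should use wild-type.

Make the scale-up decision from the matched pilot, and write the chosen phosphorylation state into the specification for every production batch.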